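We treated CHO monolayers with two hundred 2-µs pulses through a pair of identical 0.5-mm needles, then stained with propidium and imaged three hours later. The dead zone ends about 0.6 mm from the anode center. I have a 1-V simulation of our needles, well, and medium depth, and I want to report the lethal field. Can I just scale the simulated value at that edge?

Yes, multiply your applied voltage by the simulated field per volt at the border, measured from the anode center perpendicular to the line between the needles. A wider cathode becomes necessary when pulses of roughly 100 µs or longer cover a thin one with field-distorting bubbles. Yours last 2 µs, so your needles are suitable. Your three-hour stain also precedes the overnight shrinkage that can inflate thresholds. Experience varies among labs, so confirm that a second voltage moves the border but gives the same threshold.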